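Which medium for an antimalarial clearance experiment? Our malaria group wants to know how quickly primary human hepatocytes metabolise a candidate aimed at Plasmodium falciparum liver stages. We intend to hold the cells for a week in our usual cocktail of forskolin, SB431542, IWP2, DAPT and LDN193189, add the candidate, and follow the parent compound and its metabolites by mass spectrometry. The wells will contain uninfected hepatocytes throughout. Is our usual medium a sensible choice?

Best answer: Yes, it is. The time to avoid that cocktail is when you culture primary human hepatocytes for about a week and then infect them with P. falciparum. It supports schizont number and size poorly there, even though three of its ingredients are useful individually. For that job, you would use B27 medium with one additive: IWP2 for size and maturation, or either SB431542 or DAPT for numbers.

Your cells, however, are never infected. Everything you measure comes from the hepatocytes' own handling of the drug, so host function is the right basis for choosing the medium. Preserving differentiated hepatocytes is what the cocktail was designed to do, and its poor support of schizonts is no argument against that use. The candidate's intended target doesn't change this.

Maintain the cells as you normally would, add the candidate and collect your time course. Include your routine controls, such as a reference substrate to confirm metabolic activity and cell-free wells to reveal losses unrelated to the cells. Go ahead with all five compounds.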